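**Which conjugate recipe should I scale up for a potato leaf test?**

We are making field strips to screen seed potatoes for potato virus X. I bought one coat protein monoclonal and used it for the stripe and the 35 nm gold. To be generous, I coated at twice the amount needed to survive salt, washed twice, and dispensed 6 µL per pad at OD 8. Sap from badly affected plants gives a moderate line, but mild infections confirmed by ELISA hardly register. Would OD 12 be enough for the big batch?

Hold off on that batch, because you may already have too much detector. Your gold and stripe want the same epitope, and the gold has the whole journey to occupy it. Even a virus with many coat subunits may then slip past uncaptured. Washing only removes free antibody, so it is no guarantee.

Change coating and OD together. Make blocked, washed lots at 0.5, 1, 1.5, 2 and 2.5 times your salt minimum, discarding any whose spectra show aggregation. Try each at OD 0.5, 1, 2, 4, 6, 8 and 12, staying at 6 µL. The top levels are there to bracket your current recipe. Run healthy and weakly infected sap in duplicate, scoring line and background.

Fading as detector rises points to masking. Pick the strongest stable recipe that leaves healthy sap negative, widen the range if it lands at an extreme, and compare it with your original on replicated sap dilutions.

The evidence comes from few targets and labs disagree, so check this on your virus. Some strips like OD 0.5, and others keep improving until background appears around OD 4–6.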